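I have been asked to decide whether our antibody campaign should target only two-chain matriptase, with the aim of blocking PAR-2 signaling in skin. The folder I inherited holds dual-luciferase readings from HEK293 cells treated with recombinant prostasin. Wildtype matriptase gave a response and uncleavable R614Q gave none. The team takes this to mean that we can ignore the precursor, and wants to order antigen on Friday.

Readings like these arise when prostasin is supplied in solution: wildtype responds, while a signaling-competent zymogen looks dead. Our antibody could therefore miss a working form.

Before choosing antigen, I will cotransfect 100 ng each of full-length anchored prostasin, matriptase, HAI-1 and PAR-2 plasmids per 24-well culture, plus reporters, adding no protein. Catalytically dead versions of each protease will be my negative controls. I expect R614Q to approach wildtype with active prostasin. If it does, the precursor stays on our target list, though overexpressing cells cannot establish its importance in skin.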